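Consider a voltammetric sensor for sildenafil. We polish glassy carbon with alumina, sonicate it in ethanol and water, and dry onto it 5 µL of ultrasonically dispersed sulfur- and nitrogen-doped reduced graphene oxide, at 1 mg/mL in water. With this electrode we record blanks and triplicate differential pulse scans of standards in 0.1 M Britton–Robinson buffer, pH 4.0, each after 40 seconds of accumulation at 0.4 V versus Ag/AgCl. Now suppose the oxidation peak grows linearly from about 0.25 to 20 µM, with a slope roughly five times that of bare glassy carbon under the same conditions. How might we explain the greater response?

We would attribute the steeper slope to the film's larger electroactive area and greater adsorption of sildenafil during accumulation, with dopant and defect sites possibly speeding electron transfer. Could we simply have cast an unusually good film? Dried drops do vary, but with volume and loading fixed, we would expect differences of roughly 5–20%, far short of fivefold. Because one film served for all the standards, that variation does not disturb the linearity either, and calibrating each new electrode accommodates it. We therefore conclude that the coating increases sensitivity about fivefold, most plausibly by gathering more sildenafil onto a larger conducting surface before each scan.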